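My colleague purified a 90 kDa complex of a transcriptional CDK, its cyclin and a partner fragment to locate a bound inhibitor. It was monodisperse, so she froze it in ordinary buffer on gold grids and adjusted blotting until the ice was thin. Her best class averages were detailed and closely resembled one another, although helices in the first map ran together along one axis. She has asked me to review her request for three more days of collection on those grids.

Make new grids with 200 µM of a lysine-rich additive peptide, and verify them in 3D before taking those days. Similar classes and one-way smearing point to preferred orientation, probably because one face sticks to the air–water interface. Monodispersity does not exclude this, and further movies would largely duplicate the existing view. Tilting recovers only part of the missing information through effectively thicker ice, while detergent often demands several times more protein.

I would ask her to proceed as follows.

1. Obtain the 21-residue cryo-EM additive that resembles the amino terminus of cyclin B1. It has five lysines, interspersed aliphatic residues, no aromatics and a charge near +4. Lookalike peptides are untested.
2. Bring the complex to about 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Add inhibitor on ice, set aside a control aliquot, and add peptide to the remainder at 200 µM.
4. Put 4 µL on plasma-cleaned R1.2/1.3 holey gold grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge.
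5. Record at least 500 movies per condition with live 2D classification and 3D refinement. Compare angular distributions and directional resolution, accepting only grids with wide coverage and no streaking. This is the deciding step, since attractive classes can accompany an unusable map.
6. Collect at 300 kV with roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Allow tens of thousands of movies to approach 2.3 Å.
7. Before modelling unexplained density, especially in the substrate groove, consider whether it is the additive.

If the views stay narrow, she should consider trimming flexible domains, then try detergent or tilting. Experience with the peptide is limited, and neither its best dose nor its superiority to those alternatives is established. Her control will show whether it helps this complex.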